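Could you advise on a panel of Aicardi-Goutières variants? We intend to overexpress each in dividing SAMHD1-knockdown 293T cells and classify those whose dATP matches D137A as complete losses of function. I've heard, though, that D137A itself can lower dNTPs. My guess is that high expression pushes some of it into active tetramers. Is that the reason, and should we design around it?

Yes, design around it. In that system, overexpressed D137A leaves dNTPs below empty vector but above wild type, even though the purified protein is described as defective. Using it as zero could make a partly depleting patient variant look dead.

Nobody has established why. Leftover hydrolase activity is possible, as is an indirect effect on the cell cycle or dNTP synthesis. The plan is the same regardless.

1. Define zero with empty vector and the catalytic mutant D207N.
2. Include wild type and D137A with the panel in three independent transfections. Reports from different groups conflict, so you need your own reading on D137A.
3. Measure dATP at 48 hours, with a SAMHD1 blot of each sample.
4. Accept runs in which wild type depletes and D207N tracks vector.
5. Call D137A depleting if it lowers dATP. If it equals vector at wild-type expression, set that concern aside.

A variant that depletes normally may still lack another function. Report each one specifically for dNTP depletion, on a scale from D207N to wild type.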